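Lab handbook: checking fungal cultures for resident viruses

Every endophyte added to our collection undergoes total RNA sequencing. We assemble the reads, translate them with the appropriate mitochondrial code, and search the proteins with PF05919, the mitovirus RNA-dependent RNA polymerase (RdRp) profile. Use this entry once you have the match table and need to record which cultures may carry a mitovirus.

1. Infer a tree from the PF05919 source alignment. It has included reverse transcriptase (RT) relatives, so fungal intron proteins can pass even strict cutoffs.
2. Locate the RdRp and RT groups using members of known function, because the family name does not identify them.
3. If both occur, train one profile on each, so that the two explanations can compete.
4. Compute each match's RdRp bit score minus its RT bit score, which shows the better fit.
5. Advance only positive differences to viral confirmation. Log near ties as unresolved, since they favor neither origin.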